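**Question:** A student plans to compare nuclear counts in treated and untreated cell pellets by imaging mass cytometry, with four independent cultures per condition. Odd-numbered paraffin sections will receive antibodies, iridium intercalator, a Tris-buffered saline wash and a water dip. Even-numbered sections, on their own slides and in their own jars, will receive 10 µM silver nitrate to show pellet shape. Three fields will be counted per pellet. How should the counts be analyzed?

**Model answer:** Before pooling counts from a study with two metal stains, ask whether one could distort the other. Stains that share a specimen may precipitate together. In particular, silver nitrate after iridium can produce flakes of both metals that resemble nuclei, and averaging would not remove that bias.

This requires both reagents on one section. Here they never share a slide or a jar, so the counted sections receive the standard silver-free iridium preparation.

The usual analysis therefore applies, with no flake correction. Segment nuclei from iridium, express the counts per unit area, and average each pellet's three fields. Compare the four culture values per condition, and use the silver sections for shape as planned.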